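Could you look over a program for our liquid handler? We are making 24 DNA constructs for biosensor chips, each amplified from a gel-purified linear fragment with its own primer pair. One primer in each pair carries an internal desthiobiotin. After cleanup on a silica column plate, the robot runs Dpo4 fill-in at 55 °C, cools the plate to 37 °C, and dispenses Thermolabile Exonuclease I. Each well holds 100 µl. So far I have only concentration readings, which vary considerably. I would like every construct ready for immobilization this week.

Make one main change: put a second column plate between fill-in and digestion. Your first cleanup may let primers through, and cooling allows them to anneal to each other over short stretches. Dpo4 is active at 37 °C and can turn these pairs into double-stranded dimers, which the exonuclease will leave behind. Those carrying desthiobiotin could then occupy your chips. Faster dispensing is no dependable fix, since extension competes even with the nuclease present.

1. Screen each PCR product on a denaturing polyacrylamide gel stained with SYBR Gold. Treat any untested well as containing primers.
2. Transfer the reactions to the column plate immediately after the 55 °C step, with no cool hold, and purify away the polymerases and dNTPs. Dpo4 tolerates heat, so a short hot step cannot replace this. Wells without detectable primers may skip the transfer, although treating all wells alike is easier to program.
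3. Make each eluate up to 100 µl with ThermoPol buffer at a final 1X, keeping a little eluate for comparison. The nuclease needs the magnesium.
4. Dispense 0.5 µl of Thermolabile Exonuclease I into each cooled well and hold at 37 °C for 4 minutes.
5. Park the plate on ice while the heater climbs to 80 °C, then return it for 1 minute.
6. Purify on a fresh column plate, using two washes and 10 mM Tris-HCl, pH 8.0, for elution.
7. Compare material from before and after digestion under both native and denaturing conditions. Look for full-length DNA without primers or new smaller bands. Remake or gel-purify constructs with suspected dimers, as further digestion will probably not clear them.

This advice comes from one laboratory's qualitative experience, and severity probably varies with primer amount and complementarity, so check all 24 constructs on the first run. Keep using linear starting material too, because Exonuclease I would not remove a plasmid.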